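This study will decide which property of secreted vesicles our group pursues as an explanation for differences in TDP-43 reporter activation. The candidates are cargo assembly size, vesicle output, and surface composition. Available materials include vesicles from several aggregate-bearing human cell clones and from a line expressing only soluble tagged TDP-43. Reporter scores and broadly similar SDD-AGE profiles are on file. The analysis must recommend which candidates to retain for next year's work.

**Rationale.** Assembly size will not be eliminated on the existing profiles. SDD-AGE loses detergent-sensitive species and barely resolves small oligomers, so it could lead us to discard a valid candidate. The decision will rest on vesicles cross-linked before detergent exposure.

**Measurement.** Unlysed vesicles will be suspended in amine-free PBS and equalized for TDP-43. We will combine 10 µL with 5 µL of fresh 0.015% glutaraldehyde (0.005% final), hold at 37°C for 15 minutes, and quench with 1 µL of 1 M Tris-HCl, pH 8. Samples will be denatured in SDS sample buffer, resolved on 4–12% Bis-Tris gels, wet-transferred untrimmed to PVDF, and immunoblotted. A preliminary titration will establish a dose that exposes oligomers without producing multimers in soluble-line lysate.

**Controls.** Every run will include cross-linked vesicles and lysate from the soluble line. Such vesicles can yield a diffuse smear that the lysate lacks, so a smear by itself will never be scored as aggregation. Untreated aliquots will verify target loading, alongside a vesicle marker. Aliquots sonicated before treatment will test whether bands depend on confinement. Donor lysates will be cross-linked at 10 µg of total protein, but similarity among them will not imply similarity among vesicles.

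**Quantification.** Subunit number will be estimated as apparent band mass over apparent monomer mass. For each independent preparation, monomer, discrete oligomers, and larger material will be expressed as fractions of lane signal. These values are comparative, since linking may be incomplete, partners may alter migration, and large polymers stay unresolved. SDD-AGE will confirm SDS resistance.

**Decision.** Size will be prioritized if these fractions differ reproducibly and track reporter activity after particle counts are taken into account. Vesicle output will be retained if counts track activity. Surface composition is untested here and remains open. Support for a causal role of small oligomers is slight, so an association will justify only further testing.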